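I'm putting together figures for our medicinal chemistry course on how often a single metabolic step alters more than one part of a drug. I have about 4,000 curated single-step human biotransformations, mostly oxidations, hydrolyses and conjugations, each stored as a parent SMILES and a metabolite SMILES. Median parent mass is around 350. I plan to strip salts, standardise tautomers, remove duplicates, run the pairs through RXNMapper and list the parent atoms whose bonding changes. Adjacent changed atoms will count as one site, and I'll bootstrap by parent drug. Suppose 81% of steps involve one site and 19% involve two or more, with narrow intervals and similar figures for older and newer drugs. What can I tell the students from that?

The records are mostly oxidations, hydrolyses and conjugations, each of which normally acts at one reaction centre. The pipeline will compare a parent with a metabolite and count the separate patches of changed bonding. The natural reading is that about one metabolic step in five alters several parts of a drug, but that is a lot for this chemistry.

Salts and duplicates are already handled, and bootstrapping by parent stops heavily studied drugs from inflating the precision. Merging adjacent atoms should keep an epoxidation or an ester cleavage as one site. Some reactions do reorganise distant bonds, as in quinone imine formation, but those changes are usually connected and seem unlikely to supply roughly 760 cases.

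If the 19% proved false after all this care, I would look first at the atom mapping. RXNMapper predicts which atom corresponds to which, and these pairs omit the oxygen, water or conjugate donor and often a departing fragment. With drug-sized molecules containing repeated rings and similar carbons, one misplaced atom can create apparent bond changes far from the real reaction. Standardising each structure's tautomer separately could also shift a remote double bond, though probably less often.

These errors mostly run one way. A wrong map easily turns one site into two, but seldom turns two into one. Since true single-site steps should dominate, even a modest error rate could produce much of the multisite group. Narrow intervals offer no protection, because every resample inherits the same mistakes, and older and newer drugs pass through the same mapper. This explanation therefore seems quite likely.

I would tell the students that most recorded steps alter one site, and withhold the one-in-five figure. Before quoting a rate, have a chemist map about 100 randomly chosen multisite pairs by hand, looking for the smallest chemically sensible change and setting aside records that conceal several steps. Then scale the 19% by the confirmed fraction, with its uncertainty. I am confident of the qualitative lesson and fairly confident that the true multisite share is well below 19%, although only that audit can say by how much.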